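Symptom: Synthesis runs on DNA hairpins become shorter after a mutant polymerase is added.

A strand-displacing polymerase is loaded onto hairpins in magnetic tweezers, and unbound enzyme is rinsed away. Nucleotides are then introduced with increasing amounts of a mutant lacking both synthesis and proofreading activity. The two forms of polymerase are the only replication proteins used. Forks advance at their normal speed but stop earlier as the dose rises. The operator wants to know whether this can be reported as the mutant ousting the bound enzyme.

Likely cause: The mutant is displacing the working polymerase, and the standard interpretation applies.

This kind of result needs more care when a helicase drives the fork. An inactive polymerase may then bind the helicase and make it more stable, so run length reflects both a benefit and a loss. In this assay the polymerase opens the hairpin itself, assisted by the applied force. With no helicase present, that complication cannot arise, and controls for helicase stabilization are unnecessary.

Action: Extract the displacement constant in the normal way.

1. Use records collected at the same force, temperature and nucleotide concentration. Keep the amount of protein storage buffer equal across doses.
2. Measure the fluctuations of hairpins that never start, and use them to set the shortest detectable run.
3. Mark where each uninterrupted run ends. A reasonable starting criterion is three seconds or more at less than a tenth of the average speed. Treat runs that reach the end of the hairpin as lower bounds on length.
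4. Fit the resolved lengths at each dose to an exponential distribution, allowing for those lower bounds, to get the mean length L. Measure the speed v from the same events.
5. Plot v/L against mutant concentration c and fit v/L = k₀ + k_ex·c. The intercept k₀ is the spontaneous stopping rate, and the slope k_ex is the displacement rate constant.
6. Confirm that the intercept matches the rinsed, mutant-free sample. If the plot bends at high doses, fit the initial linear region and state its range.

Interpretation: A mutant that merely filled an empty primer end could not produce this trend. Once free active enzyme has been rinsed out, departure of the resident ends the run whether or not anything takes its place. Report k_ex with its uncertainty and the force used. The value describes this polymerase working alone and should be measured again before being applied to a complete replisome.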